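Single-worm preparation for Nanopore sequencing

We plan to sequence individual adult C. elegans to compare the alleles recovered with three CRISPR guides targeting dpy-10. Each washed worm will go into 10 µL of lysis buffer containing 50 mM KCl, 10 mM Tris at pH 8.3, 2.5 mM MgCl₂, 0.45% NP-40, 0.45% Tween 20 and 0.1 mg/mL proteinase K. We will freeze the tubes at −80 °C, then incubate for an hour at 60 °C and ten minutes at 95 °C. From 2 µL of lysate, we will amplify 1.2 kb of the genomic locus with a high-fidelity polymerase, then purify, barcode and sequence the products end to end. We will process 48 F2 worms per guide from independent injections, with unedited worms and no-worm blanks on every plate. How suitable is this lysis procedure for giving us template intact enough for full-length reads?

The molecules going through the pore will be PCR products, so the lysate only has to supply enough genomic strands that are unbroken across 1.2 kb. That is a modest demand. An adult has about a thousand somatic nuclei plus its germline, so even with incomplete release, a fifth of the lysate should contain hundreds of copies of dpy-10.

Freezing and heating will nick some of that DNA, but ten minutes at 95 °C in your buffer should leave most stretches of this length intact. A strand broken between the primers drops out of exponential amplification, so the expected cost is a little yield, with no shortening of the reads. The magnesium could support nucleases, but proteinase K digests them at 60 °C, and the final heating then inactivates the proteinase before it meets your polymerase. Carryover of salt and nonionic detergent from 2 µL should be tolerable in a 25 to 50 µL reaction, and purification removes it before barcoding.

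Sequence from something other than the worm you picked is also a small concern. Embryos inside a selfed hermaphrodite carry her alleles, bacterial DNA should not amplify with specific primers, and your blanks will reveal contaminated reagents. The unedited worms will show which apparent small indels are just basecalling errors.

The one thing that can look like a clean result when it isn't comes from the PCR. A Cas9 deletion that removes a primer site gives no product, so a worm heterozygous for it yields perfect full-length reads from the other chromosome and appears homozygous. A large insertion can be missed in much the same way. Gentler lysis would not change this, but it could matter if one guide makes more large lesions than the others.

I am confident the lysis is suitable, and I would use it as written. If your comparison is meant to include large lesions, recheck apparent homozygotes and repeated PCR failures with more widely spaced primers, using the leftover lysate.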